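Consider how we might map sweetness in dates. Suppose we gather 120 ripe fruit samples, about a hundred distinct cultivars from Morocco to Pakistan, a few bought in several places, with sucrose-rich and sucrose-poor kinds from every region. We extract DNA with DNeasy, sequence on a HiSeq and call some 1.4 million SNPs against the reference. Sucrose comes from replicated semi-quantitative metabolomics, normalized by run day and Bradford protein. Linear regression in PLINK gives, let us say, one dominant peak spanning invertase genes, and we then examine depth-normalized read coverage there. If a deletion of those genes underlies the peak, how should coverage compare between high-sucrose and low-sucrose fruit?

Invertase splits sucrose into glucose and fructose as a date ripens, so fruit with little of the enzyme keeps its sucrose. Read depth, meanwhile, tracks copy number. Once we normalize to each sample's genome-wide depth, an intact region should sit near 1, a heterozygous deletion near 0.5 and a homozygous deletion near zero.

Because date palms are propagated from offshoots, we might wonder whether our high-sucrose samples are really one lineage, whose private variants would all track sweetness. That would require a single clone or family to supply most of that group. But we have about a hundred distinct cultivars among 120 samples, with both sugar types in every region. Shared ancestry would also raise associations across many chromosomes, whereas we see one dominant peak over genes that act directly on sucrose. A few repeated cultivars will not account for that.

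We therefore expect lower coverage across the invertase genes in high-sucrose fruit. Samples missing both copies should show almost no reads there, apart from a few mismapped from related genes, while depth returns to normal on either side of the deletion. Low-sucrose fruit should retain at least one copy and show roughly half or full depth. How much sucrose the heterozygotes keep will depend on whether one copy supplies enough enzyme, but overall we should see sucrose rise as coverage falls.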